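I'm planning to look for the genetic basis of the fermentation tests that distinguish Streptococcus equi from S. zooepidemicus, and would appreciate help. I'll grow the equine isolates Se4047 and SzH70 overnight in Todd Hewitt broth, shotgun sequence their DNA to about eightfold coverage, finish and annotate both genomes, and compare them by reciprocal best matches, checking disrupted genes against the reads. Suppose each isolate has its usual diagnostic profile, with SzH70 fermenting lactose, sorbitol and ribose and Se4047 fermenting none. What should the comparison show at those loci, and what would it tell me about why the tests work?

Since S. equi is a host-restricted descendant of a S. zooepidemicus-like ancestor, I would start by looking for lost functions. Each sugar needs its own uptake and catabolic genes, and losing one essential step would stop the acid production that changes the indicator.

If I ended up with a wrong answer despite clean read checks, where would it have arisen? I might have mistaken an assembly gap or failed orthologue match for a deletion. But eightfold coverage leaves only roughly 0.03% of bases unsampled in the ideal case, and finishing closes the additional gaps caused by bias. Aligning each region and finding reads across the deletion junction would settle it, so three false losses are very unlikely.

I might also miss a promoter or regulatory defect behind an intact operon, which reciprocal matches cannot see. That would matter if a pathway looked complete, but these are stable traits of a lineage prone to gene decay, so visible deletions or broken genes are the likelier finding.

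I therefore expect SzH70 to have intact lactose genes (the lac phosphotransferase system, phospho-beta-galactosidase and tagatose pathway), sorbitol genes (including sorbitol-6-phosphate dehydrogenase) and ribose genes (the rbs transporter and ribokinase). Se4047 should have at least one essential component of each deleted or disrupted, probably within otherwise conserved regions. The tests would then work because S. equi has lost the means to make acid from these sugars, and such losses, especially deletions, are inherited clonally and rarely reverse. Two genomes would give a strong explanation for these isolates. I would screen a wider panel by PCR alongside fermentation tests to extend it to both taxa, and use complementation if formal proof of causation were needed.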